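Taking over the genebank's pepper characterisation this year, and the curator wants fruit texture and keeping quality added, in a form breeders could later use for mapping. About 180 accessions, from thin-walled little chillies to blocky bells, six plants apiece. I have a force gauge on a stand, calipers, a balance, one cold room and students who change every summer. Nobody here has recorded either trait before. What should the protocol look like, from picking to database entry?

I'd record puncture force, wall thickness and weight loss in storage, since water loss largely determines how peppers keep.

Grow two randomised plots of three plants, with five check accessions repeated every year. Pick twelve sound fruit per plot over two dates, in the morning, just at full ripe colour. Barcode them and record weight, length and width.

Test half that day at about 20 °C. Cut an equatorial wall piece, measure its thickness, and puncture it skin side up over a plate with a hole, using a 2 mm flat probe at a steady speed, around 1 mm per second. Record peak newtons. Testing pieces makes chillies and bells comparable.

Store the rest in single layers at 8 °C, since colder risks chilling injury, aiming for 90 to 95% humidity and logging both. Weigh at 0, 7, 14 and 21 days, pooling tiny chillies, and score shrivel from 1 to 5 against photographs, noting rot separately. If labour is short, seven days' weight loss at room temperature is a useful screen.

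Enter one row per fruit or pool per observation, with accession, plot, dates, operator and units, never just means. Pilot on ten contrasting accessions, write an illustrated one-page method, and train each student on the checks. Save leaf tissue and note plant identities, because genebank accessions are often mixed.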